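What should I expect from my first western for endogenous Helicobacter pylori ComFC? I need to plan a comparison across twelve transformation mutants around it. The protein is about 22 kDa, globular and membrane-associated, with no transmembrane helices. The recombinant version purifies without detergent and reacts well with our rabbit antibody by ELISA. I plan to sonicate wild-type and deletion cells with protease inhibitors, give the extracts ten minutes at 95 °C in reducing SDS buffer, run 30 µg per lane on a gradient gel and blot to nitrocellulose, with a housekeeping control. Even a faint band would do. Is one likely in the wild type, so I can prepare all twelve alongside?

A 22 kDa protein should resolve on a gradient gel and bind nitrocellulose adequately. Membrane association matters little if the whole sonicate is loaded, and without transmembrane helices there is little reason to expect the aggregation seen when integral membrane proteins are boiled. Low abundance is plausible for a competence protein, although a good antibody can often find a scarce target in 30 µg of extract.

The expectation therefore rests on the antibody, whose only stated validation is ELISA. That test presented purified protein, probably retaining much of its fold. The western will present protein that has been reduced and heated in SDS for ten minutes. Rabbit polyclonals usually recognise some linear epitopes, but a soluble, globular immunogen can elicit antibodies directed mainly at folded surfaces. If that happened here, a strong ELISA could coexist with a blank western, especially when there is little endogenous protein to begin with.

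The planned controls would not diagnose this. Wild type and deletion would look alike, the housekeeping band would look normal, and the natural response would be to load more extract. Meanwhile, all twelve mutant samples would already have received the treatment responsible. Omitting the heat might preserve enough structure for recognition, though SDS alone could still unfold the protein.

A wild-type band is thus possible, but too uncertain to build the comparison around, with epitope loss a substantial risk that remains unproven. First run wild-type and deletion extracts, each split into boiled and unheated portions. On the same blot, include a low-nanogram dilution series of recombinant ComFC treated both ways, to distinguish failed recognition from low abundance. Prepare the twelve mutants once one condition gives a band that is absent from the deletion.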